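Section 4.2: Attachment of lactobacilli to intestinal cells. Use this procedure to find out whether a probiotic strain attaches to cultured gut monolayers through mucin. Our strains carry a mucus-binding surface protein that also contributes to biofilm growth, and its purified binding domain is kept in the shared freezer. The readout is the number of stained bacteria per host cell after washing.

The usual approach is to precoat monolayers with the adhesin's own domain, but a self-associating domain may catch bacteria while covering mucin, leaving totals unchanged.

1. Block with a different mucin-binding adhesin, because it can cover the ligand without offering that foothold.
2. Include buffer, the own domain and a nonbinding relative, with proteins equimolar, to establish specificity.
3. Score clumping alongside totals, even without added zinc, because totals conceal aggregation.
4. Read specific inhibition as support for shared ligands. Steady totals with new clumps suggest bridging, without proving it, and cannot exclude mucin.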